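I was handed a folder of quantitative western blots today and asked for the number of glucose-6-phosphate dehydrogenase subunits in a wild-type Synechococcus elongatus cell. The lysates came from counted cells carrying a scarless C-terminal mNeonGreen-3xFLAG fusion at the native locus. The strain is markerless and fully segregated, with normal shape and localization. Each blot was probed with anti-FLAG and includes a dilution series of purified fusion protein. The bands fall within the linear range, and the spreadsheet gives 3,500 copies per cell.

The standards tell me how much fusion was in these cells, but I have been asked about cells without the tag. In this organism, I should expect this tag to cut abundance by roughly half. Does using an antibody get me out of that? It avoids the question of fluorophore maturation, but if the protein really is scarcer, a blot will report the same shortfall as a microscope. Degradation might be the reason, though that is unproven.

I'll start by confirming the genotype of the harvested cultures, since a leftover cassette or untagged chromosome copies would change the starting count. I'll also make sure that only the full-length band was integrated, leaving out any free tag. The enzyme is cytosolic and the cells look normal, so I have no reason to set the usual default aside.

Next I divide by r, the amount in the tagged strain relative to wild type. Nobody has measured it here, so I take 0.5, and 3,500 / 0.5 gives **about 7,000 copies**. Keeping 3,500 and widening the error bars evenly would ignore the direction I expect. The central estimate has to move.

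Something like 5,000 to 8,500 is plausible. The default comes from only a few proteins, though, so I can't exclude a bigger loss or an unaffected enzyme.

If they need better than that, I'll measure r. Anti-FLAG cannot see the wild-type protein, so I would grow about four cultures of each strain together and compare shared native peptides in whole-cell lysates by mass spectrometry. I would normalize to the whole proteome and examine interacting proteins separately. They can fall with the fusion, so unchanged stoichiometry would not reassure me.

Finally, I'll look for an absolute measurement in untagged cells under similar conditions and see how many fold it differs from mine. My report will give 3,500 as the measured fusion count and 7,000 as the provisional wild-type estimate.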